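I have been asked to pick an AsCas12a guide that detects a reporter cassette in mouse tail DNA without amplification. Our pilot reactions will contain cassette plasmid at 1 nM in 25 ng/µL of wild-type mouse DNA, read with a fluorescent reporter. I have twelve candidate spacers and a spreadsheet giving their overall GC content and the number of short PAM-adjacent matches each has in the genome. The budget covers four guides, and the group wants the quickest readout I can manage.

My first impulse is to sort by genomic matches, since the enzyme pauses wherever a PAM sits beside a matching seed. But the time lost depends on how long it stays at each decoy as well as how many there are. Guides with equally frequent decoys can be slowed by severalfold different amounts. In an AT-rich genome, sorting by count also favors GC-rich seeds, which probably cling to decoys longer, although that explanation is unproven.

So I need to look at the seeds themselves. I will take the first eight spacer bases next to the PAM, as they read in the guide RNA, and calculate (A + G)/8, (G + C)/8 and U/8. The overall GC column hides all of this.

Seeds with roughly five or more purines go to the top, and among those I will prefer low GC. That low GC should come mainly from adenine, because pyrimidine-rich seeds, especially uracil-rich ones, tend to be slowed most. Then I will consult the match counts, mainly to catch seeds that hit abundant repeats.

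I will run my top four in triplicate, with and without mouse DNA at the working concentration, alongside matching no-target controls. After subtracting those controls, I will find each curve's time to half of its plateau and calculate r = (half-time with background) / (half-time without background).

That ratio tells me how robust a guide is. The group wants speed, though, so the winner will be the guide with the shortest half-time in mouse DNA, even if another leads in buffer.

I should not promise any rates in advance. These preferences rest on limited evidence with AsCas12a and nanomolar target in synthetic random DNA, and some purine-rich seeds still suffer. A real genome or much scarcer target may behave differently, so I will repeat the check if we lower the input.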